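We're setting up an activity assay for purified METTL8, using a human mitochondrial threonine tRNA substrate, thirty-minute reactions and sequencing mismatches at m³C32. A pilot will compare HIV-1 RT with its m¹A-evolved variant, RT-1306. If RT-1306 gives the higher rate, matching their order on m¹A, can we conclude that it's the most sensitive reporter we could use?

Consider how the entrants were chosen. When success at another task decides who competes, the winner is only the best of that group. Agreement between two rankings for one pair can't place the candidates left out, because each substrate may favour different enzymes.

Your pilot would show only that RT-1306 beats its parent in those conditions. Calling it the best could cost you signal from weakly active preparations.

The missing entrant is ProtoScript II. Its M-MuLV origin suggests stalling, yet it passes m³C more readily than HIV-1 RT and misincorporates slightly more than both of yours. The reason is unknown, and the margin may vary with sequence and buffer. Include it, using its supplied buffer, 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C and 16 hours at 35 °C. Choose by mutated read-through reads over all reads reaching the site, including those that stop.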